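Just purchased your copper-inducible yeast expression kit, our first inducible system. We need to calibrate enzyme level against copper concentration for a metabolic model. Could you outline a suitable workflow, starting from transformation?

Transform your construct and an empty vector by lithium acetate/PEG, select for two to three days at 30°C, and carry three verified colonies forward. Use the defined medium your model describes, made with copper-free yeast nitrogen base for lower background. Expect some leak from CUP1 regardless.

Dilute overnight cultures to OD600 0.1, grow to 0.4, and add copper sulfate at 0, 5, 10, 25, 50, 100, 250 and 500 µM. Sample at 1, 2, 4 and 6 hours initially to find the most stable window. Follow growth too, since copper tolerance varies by strain.

Quantify enzyme by western blot against purified standards, or by targeted mass spectrometry, and measure activity in washed cell extracts. Give the empty vector strain the same doses to reveal copper's own metabolic effects.

Before fitting, run a fluorescent fusion through the series by flow cytometry. Tag the enzyme itself, since a separate reporter can look uniform when the enzyme is not. Lysates give averages, and plasmid copy variation can mislead your model if flux saturates in high expressers. If the population shifts together, use the lysate values. If the distribution is broad or split, integrate a single copy and recheck. If it stays split, measure the responding fraction at each dose and model the two populations separately.

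Fit a Hill curve with a baseline over the nontoxic range, using three independent days. Keep medium and induction density fixed, as both shift the effective dose.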